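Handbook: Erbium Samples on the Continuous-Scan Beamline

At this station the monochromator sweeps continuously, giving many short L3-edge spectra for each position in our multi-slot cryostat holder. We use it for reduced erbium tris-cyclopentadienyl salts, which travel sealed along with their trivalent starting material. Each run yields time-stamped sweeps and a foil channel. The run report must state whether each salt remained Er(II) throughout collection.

Base the report on the rising-edge shoulder. These salts are 4f¹¹5d¹, and the diffuse 5d electron lowers the main peak by only 0.2–1 eV. Intact and oxidized samples therefore look much alike at any scan speed.

1. Load the salt, its precursor and a 1:1 mixture in the same holder. The mixture shows whether this instrument can reveal a diluted shoulder.
2. Use vacuum, an unfocused beam and 100 K or below. Short sweeps are no protection, because a warm sample can oxidize within seconds in a focused beam.
3. Keep sweep settings identical and record the foil simultaneously. Differences in resolution or calibration could mimic chemical change.
4. Average consecutive sweeps into early, middle and late blocks. Derivatives amplify noise, but a single overall average would conceal damage.
5. Normalize each block and calculate d²μ/dE² on a common grid. Apply throughout the lightest smoothing that makes the precursor's shoulder repeatable, since heavy smoothing erases it.
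6. Mark the precursor's extra minimum 2–3 eV below its absorption maximum. Keep it distinct from the main peak's own minimum, which both oxidation states have.
7. Report "predominantly divalent" only if the salt lacks the extra minimum while the precursor and mixture show it at comparable noise. This is the deciding step, because reduction removes the shoulder. A weak minimum signals Er(III), and growth between blocks signals ongoing oxidation.
8. Verify that the salt's peak, where dμ/dE = 0, is slightly below the precursor's. Then expose that sample to air and rescan, expecting the trivalent peak position. Note whether the shoulder appears, since decomposition need not give anything resembling the precursor.
9. Quote no percentage without a mixture series, because the detection limit is not established. Before-and-after UV-vis on portions never exposed to air gives only semiquantitative support, as recovery loses material, boron nitride scatters light and insoluble products go unseen.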